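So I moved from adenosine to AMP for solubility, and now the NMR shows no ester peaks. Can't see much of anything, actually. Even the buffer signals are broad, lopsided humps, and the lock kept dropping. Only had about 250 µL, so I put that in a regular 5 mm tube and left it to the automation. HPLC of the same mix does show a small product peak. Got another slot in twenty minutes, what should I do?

Top it up to 550 to 600 µL. At 250 µL the liquid is too short to shim in a regular tube, which explains both the lopsided buffer peaks and the dropping lock. That spectrum tells you nothing about your ester.

- Dilute with D2O, or the same deuterated buffer, and mix well. Avoid raising the pH, and keep it cool until a few minutes before the run.
- Check for bubbles or solids, set the height with the depth gauge, and select the right solvent.
- Load a standard shim file, lock and shim again, then take a few scans. Once the buffer peaks are sharp, use the remaining time for acquisition, since this dilution needs about five times as many scans.

If a 3 mm tube and holder or a D2O-matched Shigemi tube is to hand, use that instead and keep your concentration. A 3 mm tube needs about 180 µL.

Should the lines stay broad, run the facility's standard to check the instrument. If they're sharp but you see no ester, it may be too dilute or hidden near water, so look for small partners beside the H1' and aromatic signals. Save 10 µL for HPLC before diluting, to confirm the product is still there.

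If you're using an aminoacyl thioester, AMP may also give much less ester, probably because its phosphate raises the diol's pKa. That may not hold everywhere, so later run AMP and adenosine side by side at 2 mM, where both dissolve, and switch back if adenosine does better.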